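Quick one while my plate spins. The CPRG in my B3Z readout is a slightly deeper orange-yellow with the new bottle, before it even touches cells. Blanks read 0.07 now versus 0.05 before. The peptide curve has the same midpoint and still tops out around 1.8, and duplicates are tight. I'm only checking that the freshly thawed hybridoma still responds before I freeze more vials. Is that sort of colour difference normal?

Yes, that's normal. CPRG varies from yellow to orange between lots, and a blank of 0.07 rather than 0.05 is trivial against a top signal of 1.8. With the same midpoint and tight duplicates, your B3Z are responding as they should.

Go ahead and freeze them while they're at low passage and in log phase, at a few million per vial in serum with 10% DMSO. Keep the CPRG stock in frozen aliquots away from light, and note the new lot number with today's curve as a baseline for the next thaw.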